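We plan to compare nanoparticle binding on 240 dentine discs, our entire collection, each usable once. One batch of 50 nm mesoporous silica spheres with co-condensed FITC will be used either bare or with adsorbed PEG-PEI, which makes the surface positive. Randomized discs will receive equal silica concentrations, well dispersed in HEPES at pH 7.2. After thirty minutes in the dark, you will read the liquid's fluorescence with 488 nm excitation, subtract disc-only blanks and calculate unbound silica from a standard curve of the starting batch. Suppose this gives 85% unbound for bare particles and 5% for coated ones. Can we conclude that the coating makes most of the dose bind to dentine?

I am measuring fluorescence missing from the liquid, so I need to ask what besides dentine could remove it. The standard curve comes from uncoated particles, and fluorescein responds to its surroundings. A positive coating should raise the local pH and favor the bright dianion at 488 nm, which would make me overestimate unbound silica. That direction cannot explain the result. PEI might also quench the dye, but turning 85% into 5% requires seventeenfold dimming. That seems large for dye within silica, although I have no measurement excluding a substantial contribution.

Bleaching is negligible in the dark, the blanks handle fluorescence released by dentine, and any leached dye would count as unbound. Randomization takes care of differences between discs. Individual 50 nm spheres will not settle appreciably in thirty minutes.

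That leaves other places for the particles to go. The positive charge that should attract them to dentine also attracts them to glass and many plastics. I estimate that a monolayer holds a few micrograms per square centimeter, so the vessel could take up much of a dilute dose, and I have no stated dose that rules this out. Phosphate or protein released by dentine could also aggregate coated particles that began well dispersed. Both losses would selectively affect the coated arm, and neither a disc-only blank nor the starting standard curve would reveal them.

With every disc usable only once, I want this settled before committing the collection. I would run the disc-only blanks first and use their conditioned buffer to incubate each formulation without a disc, in the same vessels for the same thirty minutes. I would also read each formulation against its own fresh standards. Binding would then be the additional depletion caused by the disc.

As designed, I cannot conclude that most of the coated dose binds to dentine. There is a real risk that I would be counting signal lost through the coating or the vessel as binding.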